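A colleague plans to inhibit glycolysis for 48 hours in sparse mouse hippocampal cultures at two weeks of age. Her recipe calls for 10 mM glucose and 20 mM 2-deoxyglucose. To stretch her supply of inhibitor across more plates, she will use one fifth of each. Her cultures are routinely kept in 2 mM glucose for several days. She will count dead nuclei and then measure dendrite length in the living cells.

The fivefold dilution matters, even though it preserves the ratio. In these cultures, death at 48 hours rises as both sugars fall, whereas 10/20 mM leaves survival at control levels. Evidence is limited, so no threshold can be given. Tolerating 2 mM glucose alone does not make her mixture safe. She should return to 10/20 mM, compare survival with normal medium and with 10 mM glucose plus 20 mM mannitol, and confirm that NADH/NAD+ is below the mannitol control after two hours. She should measure dendrites only once both checks pass.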